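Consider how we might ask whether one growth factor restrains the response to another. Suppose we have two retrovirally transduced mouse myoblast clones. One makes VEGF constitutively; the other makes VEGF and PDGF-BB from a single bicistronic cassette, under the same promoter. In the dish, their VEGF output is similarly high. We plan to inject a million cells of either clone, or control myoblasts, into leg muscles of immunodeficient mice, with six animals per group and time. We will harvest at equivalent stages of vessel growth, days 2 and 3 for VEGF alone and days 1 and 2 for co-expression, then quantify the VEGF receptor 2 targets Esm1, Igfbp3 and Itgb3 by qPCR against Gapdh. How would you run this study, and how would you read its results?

I'll follow VEGF from the graft onwards. Many injected myoblasts die, so matched output in the dish needn't persist. To mimic restraint, though, the co-expressing clone would have to lose substantially more output within two days. The shared promoter makes such rapid selective silencing unlikely, and its earlier harvest leaves less time for loss. Tissue VEGF measurement would catch unequal engraftment.

Next, VEGF induces transcripts in endothelium, which I then dilute into muscle RNA. Gapdh mostly counts muscle, so fewer endothelial cells could resemble weaker signalling. Stage matching should keep that difference modest, and Cdh5 or Pecam1 would reveal it. Igfbp3 and Itgb3 also have non-endothelial sources, so I'd trust Esm1 most.

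I'd run the planned comparison, pairing co-expression days 1 and 2 with VEGF-alone days 2 and 3, with control myoblasts on all three days. I'd sample the injection site consistently and measure VEGF protein, vector transcript and endothelial markers alongside the targets. Lower target induction at both stages, with comparable VEGF and persisting after endothelial normalisation, would mean that PDGF-BB restrains VEGF receptor 2 output, possibly indirectly through pericytes. Equal induction would argue against restraint at these stages, while a fall that merely tracked VEGF would point to dose.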